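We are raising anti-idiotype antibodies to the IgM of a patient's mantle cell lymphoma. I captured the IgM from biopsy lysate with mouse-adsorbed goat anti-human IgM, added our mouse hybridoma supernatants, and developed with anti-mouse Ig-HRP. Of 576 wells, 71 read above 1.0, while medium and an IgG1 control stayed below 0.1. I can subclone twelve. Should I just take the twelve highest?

Don't rank them yet, because the brightest wells may simply be making IgM. Mouse Ig adsorbents are mostly IgG, so your goat serum may retain antibodies that catch mouse μ chains. Neither of your controls would show this.

Retest all 71 with protein G-HRP, which does not see IgM, both with and without lysate. Use an F(ab')2 coat, as protein G binds whole goat IgG. Choose your twelve from the lysate-dependent positives, and isotype the remainder to rescue weak IgGs. This behavior is sparsely documented, so check whether unrelated mouse IgM sticks to your original coat.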